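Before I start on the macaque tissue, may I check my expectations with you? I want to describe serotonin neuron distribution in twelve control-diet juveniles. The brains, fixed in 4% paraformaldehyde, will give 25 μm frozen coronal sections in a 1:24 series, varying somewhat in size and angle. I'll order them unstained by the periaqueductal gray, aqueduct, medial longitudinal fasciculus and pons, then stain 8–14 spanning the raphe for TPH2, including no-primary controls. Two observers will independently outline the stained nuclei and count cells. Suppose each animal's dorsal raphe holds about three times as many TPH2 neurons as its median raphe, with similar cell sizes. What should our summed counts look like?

Your counts will reflect TPH2-immunoreactive cell bodies in sections 600 μm apart, so 8–14 sections span roughly 4–8 mm. Similar cell sizes give neurons in both nuclei a similar chance of being counted.

Could something else give that signal? Pigment or detection background would appear in your no-primary controls. Those cannot exclude cross-reaction with tyrosine hydroxylase, but that would also strongly label the locus coeruleus or substantia nigra. Without specific staining, you would not see the characteristic midline clusters of filled neurons.

Ordering unstained sections cut at varying angles could misplace a level or clip one end of a nucleus. However, order does not affect a sum, and you will draw boundaries after staining. Erasing a threefold difference would require selectively missing about two thirds of the dorsal raphe, which is implausible with these landmarks and a series spanning the region. Angle and starting position should mainly add scatter.

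You should therefore see summed dorsal raphe counts about three times the median raphe counts, or roughly 75% of their combined total, with individual animals varying around that ratio. Raw sums will be roughly one twenty-fourth of the true populations, somewhat more if you count split cell profiles.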